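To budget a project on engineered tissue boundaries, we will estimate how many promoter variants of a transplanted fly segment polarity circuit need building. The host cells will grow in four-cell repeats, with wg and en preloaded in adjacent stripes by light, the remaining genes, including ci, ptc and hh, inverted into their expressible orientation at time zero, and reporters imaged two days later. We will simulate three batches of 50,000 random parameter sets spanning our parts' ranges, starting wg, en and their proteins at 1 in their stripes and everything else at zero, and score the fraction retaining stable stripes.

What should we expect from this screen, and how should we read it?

Your starting state looks precarious at first, since wg and en must persist while the genes that support them rise from zero. However, ci is basally expressed in the usual circuit, so it should appear wherever En does not repress it, with ptc following. Meanwhile, preloaded En can drive hh before much Ci repressor exists, and preloaded Wg supports both neighbouring en and its own expression. Some parameter sets will lose their stripes during this interval, but there is no structural reason for all to do so. Your cells face the same interval after inversion, so seeding ci or ptc in the simulation would make it less faithful.

Wiring matters more. Without wg autoactivation and repression of en by cleaved Ci, the asymmetric pattern is very hard to hold. I take your circuit to include these usual links, in which case sharp initial stripes place the cells near the states they need to maintain. The four-cell repeat also provides the spacing that the pattern requires.

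I would expect a small but clearly nonzero success rate, perhaps a few per thousand to one per hundred, though your parts' ranges could move it considerably. Sampling noise is not a serious threat. At 0.5%, each batch would yield about 250 successes, give or take 16. Agreement among batches will establish numerical precision, while the larger uncertainty is how closely real promoter variants resemble independent random draws. Scoring stable stripes is reasonable for a two-day readout, since the pattern is preloaded and you want boundaries that last.

Run the screen as written, and read the pooled fraction as the model's chance that an untuned build holds the imposed pattern. Its reciprocal is the average number of builds per success, and three times that gives about a 95% chance of at least one. A rate of 0.5% would thus mean expecting 200 variants and budgeting for about 600.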